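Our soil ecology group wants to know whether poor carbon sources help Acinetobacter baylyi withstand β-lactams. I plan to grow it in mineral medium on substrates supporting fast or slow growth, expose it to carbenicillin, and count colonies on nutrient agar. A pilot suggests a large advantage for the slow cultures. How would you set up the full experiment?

Measure survival by most probable number (MPN), recovering each culture in the mineral medium and substrate it was treated in. β-lactams can leave damaged cells that regrow in familiar liquid but die on rich agar. In ampicillin-treated E. coli, this can lower counts from fast cultures by tens of times and hardly touch slow ones, exaggerating the advantage. Whether your organism and drug behave likewise needs checking.

Sample before and after exposure, wash, and return each sample to its original volume without carbenicillin. Set up at least three tenfold series, extending far enough to leave sterile wells. Keep them humid at the growth temperature until the pattern stops changing, allowing for lag and roughly 28 doublings. Read the concentrations from an MPN table and divide the treated value by the starting one. Use extra wells and independent cultures if a severalfold effect matters.

Spread those same suspensions on nutrient agar and calculate MPN divided by colony count for each substrate. Expect about one before exposure. A rise afterward reveals missed survivors, and agreement on one substrate does not validate plates for another.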